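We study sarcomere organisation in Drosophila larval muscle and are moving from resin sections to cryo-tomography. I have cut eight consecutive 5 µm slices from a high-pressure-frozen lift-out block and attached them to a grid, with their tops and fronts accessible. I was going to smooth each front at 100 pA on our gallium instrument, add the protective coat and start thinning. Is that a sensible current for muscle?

The current matters less than the state of the surface the beam enters. Your slices have newly cut, naked tops, whose unevenness is thought to print into the front as grooves during smoothing. The coat inherits those defects, so you can get curtain streaks even after slow work at 100 pA.

Shield the tops first with roughly 20 seconds of organometallic platinum, holding the grid perpendicular to the injector. With the grid then normal to the ion beam, cut a cleaning cross-section through that cap at each front. A current of 1 nA at 30 kV suffices. Should grooves remain, examine the cap before turning the beam down. Tilt back to about 10°, deposit on the smoothed fronts for roughly 60 seconds, and thin in stages.

Support for this sequence comes from qualitative observations of plant roots, and experience in other groups is mixed. Take one muscle slice through to cryo-TEM and confirm a solid platinum edge with little streaking. Check the ice too, since coating cannot rescue poor vitrification.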